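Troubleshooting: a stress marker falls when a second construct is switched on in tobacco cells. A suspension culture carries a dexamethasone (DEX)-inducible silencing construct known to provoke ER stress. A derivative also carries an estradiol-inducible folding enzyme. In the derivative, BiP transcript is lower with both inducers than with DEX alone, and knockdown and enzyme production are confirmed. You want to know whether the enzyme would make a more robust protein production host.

**Possible cause.** Estradiol may be responsible. In Arabidopsis lacking any estradiol-inducible construct, it can blunt MEcPP-triggered unfolded protein response markers while silencing and MEcPP stay the same. The evidence is slim and may not extend to tobacco or other stresses, but testing the derivative alone cannot exclude it.

**Test.** Treat parental and derivative cultures side by side with DEX plus either estradiol or its vehicle, using the mildest exposure that reliably induces the enzyme. Assign these flasks before any unstressed ones. Check that knockdown matches, and compare the cultures without estradiol for leakiness or insertion effects.

Compute Ct(reference) − Ct(BiP) per flask. Find each culture's mean shift with estradiol, then take the derivative's shift minus the parent's. Obtain a confidence interval from the culture × estradiol interaction in a two-way ANOVA.

**Interpretation.** Matching falls implicate estradiol, while an additional fall in the derivative supports an effect of the construct. If estradiol nearly erases the parental response, compare independent constitutive lines with the parent. If it demonstrably leaves stressed parental cells unaffected, single-culture tests become more defensible.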